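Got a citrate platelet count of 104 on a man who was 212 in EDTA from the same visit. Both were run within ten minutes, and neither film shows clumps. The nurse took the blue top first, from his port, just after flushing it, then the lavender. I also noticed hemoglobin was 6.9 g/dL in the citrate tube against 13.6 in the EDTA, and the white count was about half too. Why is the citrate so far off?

The blue top was almost certainly diluted with flush solution left in the port. Hemoglobin, white cells and platelets have all halved together, whereas clumping would leave the hemoglobin alone. Citrate itself only lowers results by 10%, so you'd expect a hemoglobin near 12.2 and platelets near 190. The first tube effectively served as the discard for the lavender.

As a check, scaling 104 by the hemoglobin ratio (13.6/6.9) gives 205, very close to 212, though that isn't a reportable result.

1. Report the EDTA count of 212, provided the rest of that CBC fits his previous results. With no clumps on its film, he doesn't need a citrate count.
2. Cancel the citrate results as diluted, including any coagulation tests. If the 6.9 or 104 was released, phone the team so nobody acts on it.
3. Ask the nurse how much was discarded, and check the tube's fill. A badly underfilled tube also dilutes the blood, but it would have to be very short to do this.
4. If citrate is still needed, draw peripherally. If it must be the port, pause infusions, flush, and discard at least 5 mL (or your line policy's volume) before filling to the mark. A heparin lock can still affect coagulation results.

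On the redraw, citrate hemoglobin should be about 90% of the EDTA value.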